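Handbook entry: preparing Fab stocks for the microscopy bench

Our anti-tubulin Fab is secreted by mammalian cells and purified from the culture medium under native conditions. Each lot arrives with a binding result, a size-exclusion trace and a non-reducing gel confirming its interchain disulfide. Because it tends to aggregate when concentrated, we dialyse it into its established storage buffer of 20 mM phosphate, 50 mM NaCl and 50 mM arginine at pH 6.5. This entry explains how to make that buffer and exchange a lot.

Adjust this buffer to its stated pH in the normal way. Leaving arginine free base untitrated, at around pH 10–10.5, is worth testing when a reduced, denatured protein is refolding, because alkalinity may limit aggregation at that stage. This Fab folded and formed its disulfides before secretion. It has no refolding step to protect, and high pH would needlessly risk deamidation and disulfide damage.

1. Dissolve all components in about 90% of the final volume, to leave room for adjustment.
2. Chill, titrate to pH 6.5 and top up. Adjusting last accounts for whichever form of arginine was weighed out.
3. Exchange a small aliquot and check its clarity and binding, so that a preparation error costs little protein.
4. Dialyse the remainder cold overnight, then for 6–12 hours in fresh buffer, because one bath leaves some old buffer behind.
5. Centrifuge, then measure concentration and binding, since a clear solution does not prove that the Fab still works.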